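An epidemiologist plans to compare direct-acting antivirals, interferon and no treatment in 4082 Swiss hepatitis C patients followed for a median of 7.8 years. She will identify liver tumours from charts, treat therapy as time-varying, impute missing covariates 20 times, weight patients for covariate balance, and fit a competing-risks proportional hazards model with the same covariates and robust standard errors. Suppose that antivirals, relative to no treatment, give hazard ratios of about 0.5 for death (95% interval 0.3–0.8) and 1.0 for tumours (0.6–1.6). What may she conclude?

Weighting gives more influence to patients who received a treatment that was unlikely for someone with their characteristics, so that the groups resemble one another on measured covariates. Time-varying treatment assigns the time before therapy to the untreated state, which avoids crediting the drugs with survival that preceded them. Multiple imputation retains incomplete records, and the competing-risks model recognises that patients who die cannot later develop tumours.

Could the weighting itself have produced these hazard ratios? The weights are built from covariates and treatment, without reference to outcomes, so they have no built-in tendency to favour either group. Serious distortion would require a badly specified weighting model or a few patients carrying extreme weights. Including the same covariates in the outcome model gives some protection against leftover imbalance, and very uneven weights would tend to widen the robust intervals. Those intervals are unremarkable for a cohort of this size, so there is no reason to regard the results as an artefact of weighting.

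She may conclude that, among patients comparable on the measured covariates, direct-acting antivirals were associated with about half the hazard of death seen without treatment, with the data compatible with a reduction of 20% to 70%. This supports a survival benefit, with the usual qualification for an observational study that unmeasured differences could contribute to its size.

For liver tumours, she found no evidence that antivirals either raise or lower the hazard. The interval runs from a 40% reduction to a 60% increase, so it argues against a large excess, such as a doubling, while leaving moderate benefit or harm possible. Neither ratio tells her how antivirals compare with interferon, which needs its own contrast.

She can report that antiviral treatment was associated with substantially lower mortality and no detectable change in liver tumour risk over the follow-up available.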